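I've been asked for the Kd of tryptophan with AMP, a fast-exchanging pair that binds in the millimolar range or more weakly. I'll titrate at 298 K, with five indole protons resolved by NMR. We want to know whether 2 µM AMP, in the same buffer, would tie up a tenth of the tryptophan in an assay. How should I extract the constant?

I have several readouts of one quantity, and the error from any one omits whatever would change if I picked another. Similarly, a drug's apparent slowing of aging can be highly significant in one mouse cohort and fade in the next. Here, different protons could give Kd values far enough apart to reverse an affinity ranking.

But I'm only testing a threshold. The bound fraction is at most L/(Kd + L), with L at 2 µM, so reaching a tenth requires a Kd of 18 µM or less. Even 1 mM gives just 0.2% bound. The protons could disagree tenfold and still all answer no.

I'll fit one clear, strongly shifting signal as usual, call the Kd approximate, and calculate the bound fraction.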